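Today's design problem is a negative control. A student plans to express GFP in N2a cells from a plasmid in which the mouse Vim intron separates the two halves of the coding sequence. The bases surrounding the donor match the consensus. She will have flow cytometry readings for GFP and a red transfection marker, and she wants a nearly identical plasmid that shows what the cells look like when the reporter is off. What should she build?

She should change both of the first two intron bases. You have learned that these bases are almost invariant, so mutating one sounds sufficient. In this construct it is not. Make any single substitution at either position and the cells still fluoresce. If she sets her negative gate on those cells, she will throw away real signal.

Why do they glow? The strong flanks probably preserve pairing with U1, and having many plasmid copies may make inefficient splicing visible. Some mutants might simply splice well. The explanation is unsettled, and she can build her control without it.

Is changing both bases sure to work? No. It does switch this reporter off, but that is not established for every possible pair of replacements, so she should verify hers.

First, she prepares the parent and the double mutant, plus any single mutant she hopes to keep. Second, she transfects each separately into three wells with the red marker and no editor, adding a marker-only control. Third, at three days, she gates on red cells and compares both the green percentage and the green intensity.

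Fourth, she makes sure the parent is bright and reads the outcome. A single mutant earns a place only if it is dark. If the double alone is dark, that is her control. If both glow, she checks the gating and looks for splicing-independent fluorescence. None of these outcomes tells her the mechanism.

Should she later want an editing sensor, she can pick a double mutant that one edit turns into a glowing single mutant. Should she move to another intron or a single-copy reporter, she should repeat the comparison, as the broad tolerance is not established there.

For today's plasmid, she changes both bases and uses the version that matches the marker-only background.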